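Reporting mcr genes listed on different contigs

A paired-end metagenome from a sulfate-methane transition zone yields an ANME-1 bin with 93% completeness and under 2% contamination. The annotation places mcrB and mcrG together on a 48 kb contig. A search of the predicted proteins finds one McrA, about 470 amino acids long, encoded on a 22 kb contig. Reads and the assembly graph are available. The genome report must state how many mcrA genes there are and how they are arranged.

Possible cause: The protein hit may represent a truncated second copy. In some ANME-1, this accompanies a full-length operon gene about 300 bp longer. When a contig stops inside the operon gene, annotation software may ignore what remains. Reading the table as one split operon or one relocated gene then loses a copy, however good the bin's quality scores are.

Diagnosis: Steps 2 and 3 supply the key evidence.

1. Record the distance from every mcr gene to both contig ends. Flanking DNA on each side of the short mcrA rules out clipping by a boundary.
2. Identify its neighbors. Expect XerC/XerD-type tyrosine integrases around a truncated copy, possibly with COG4090 genes.
3. Cut out the nucleotide sequence from mcrG to the contig end and query all six frames against full-length ANME-1 McrA. Align very short remnants as DNA. Repeating the protein search will not find them.
4. Map the remnant and short gene onto one complete reference, disregarding assembler overlap. Note whether they supply complementary parts or repeat the same part in different surroundings.
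5. Examine the graph and reads spanning each junction. Check that both contigs have comparable depth and ANME-1 affiliation, which makes misbinning less likely.

What to report:

- With an integrase-flanked short gene and a remnant beside mcrBG, report a probable assembly-interrupted mcrBGA operon and an additional truncated mcrA. Repeated reference positions support two loci.
- With a short gene that runs off its contig and complements the remnant, report that a single split gene is plausible.
- With insufficient sequence after mcrG, report that copy number is undetermined.

Limits: The pattern rests on a small body of metagenome-assembled genomes, and PCR or long reads can test it in your sample. A gene tree cannot reliably identify truncated copies, because they can group with their full-length partners. Their function is unknown, an origin through mobile elements is hypothetical, and their presence does not demonstrate defective methane oxidation.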